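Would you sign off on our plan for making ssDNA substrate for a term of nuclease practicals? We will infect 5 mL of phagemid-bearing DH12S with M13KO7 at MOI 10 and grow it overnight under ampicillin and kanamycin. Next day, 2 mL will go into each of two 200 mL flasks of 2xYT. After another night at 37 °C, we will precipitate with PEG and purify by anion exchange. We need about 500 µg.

Not yet. You are using an infected culture as an ordinary starter, which assumes that a state acquired by one generation stays useful many generations later. Selection shows that the descendants are resistant, but says little about how much they export. If export tails off, healthy growth can conceal an almost empty supernatant.

In your plan, only the original 5 mL receives helper, and the class's substrate must come from its hundredfold-diluted progeny. With DH12S and M13KO7, that kind of expansion can leave no detectable ssDNA, even at your MOI. A decline over successive divisions may be responsible, but hasn't been demonstrated. You would risk finding out only after using the columns.

Plan on yield following the number of cells you infect directly. Keep the starter free of helper, and grow both 200 mL cultures in 2 L baffled flasks to OD600 0.6. This can give several times more than infecting at 0.05–0.1. An MOI of 3–5 is enough, or 3–5 × 10¹¹ pfu each. Leave them still for 30 minutes, shake for 90, add kanamycin to 75 µg/mL, and continue overnight undiluted.

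Reports from other labs are mixed, so test a small version of your route against this one before term. Digest particles from 1 mL of each, run a 0.7% gel, and scale up only a route that gives a strong phagemid band.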